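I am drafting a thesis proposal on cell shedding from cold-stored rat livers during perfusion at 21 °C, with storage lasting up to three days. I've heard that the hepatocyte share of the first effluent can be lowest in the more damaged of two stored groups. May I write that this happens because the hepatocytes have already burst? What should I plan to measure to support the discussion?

You can state the reversal firmly, but offer lysis only as a possibility. Suitable wording would be: "The hepatocyte share of the first effluent is roughly eightfold lower after 72 hours of cold storage than after 24. Badly injured hepatocytes may already have lysed, or may detach only with sustained perfusion. Slow washout or dilution by other cells could also contribute."

You can get the ranking right without settling the cause. I would plan the work as follows.

1. Include fresh livers and livers held in University of Wisconsin solution at 4 °C for 24 and 72 hours. Use several per group, expecting broad scatter at 24 hours.

2. Keep the first 100 ml out of the circuit and save it for analysis.

3. Recirculate 400 ml of oxygenated, supplemented Williams Medium E via the portal vein for 3 hours at 21 °C. Ramp to 5 mmHg across 30 minutes, with a flow ceiling of 25 ml/min.

4. In each fraction, identify presumed hepatocytes as whole, nucleated, ASGR1-positive cells negative for leukocyte and endothelial markers. Determine their share and absolute number, and assay aspartate aminotransferase (AST).

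5. Let the early measurements set your wording. If the share reverses and the number does not, write that other cells dilute the hepatocytes. If both reverse while AST is higher at 72 hours, write that the early count misses real injury, without singling out lysis.

6. Grade the groups from the recirculated fraction, where you should expect almost no hepatocytes from fresh livers, about a sixth at 24 hours and about half at 72. Show absolute numbers too, since a drop in other released cells accounts for some of that climb.

The two samples differ in volume, timing and recirculation together. In your proposal, credit the corrected order to the complete procedure, and make the recirculated share your primary outcome.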